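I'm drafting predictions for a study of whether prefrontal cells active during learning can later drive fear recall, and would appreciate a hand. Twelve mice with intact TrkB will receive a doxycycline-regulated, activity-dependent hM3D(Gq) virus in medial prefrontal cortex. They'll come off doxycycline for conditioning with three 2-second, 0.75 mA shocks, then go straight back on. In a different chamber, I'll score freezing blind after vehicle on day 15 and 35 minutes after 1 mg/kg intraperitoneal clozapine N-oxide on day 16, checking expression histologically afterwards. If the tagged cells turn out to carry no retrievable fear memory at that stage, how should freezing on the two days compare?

Freezing works as a memory readout provided the manipulation doesn't itself stop the animal moving. That is easy to assume with a tone or context, but needs some thought with a drug. Clozapine N-oxide converts partly to clozapine, which can sedate. At 1 mg/kg in mice, however, exposure is low and baseline movement is generally unaffected, whereas mimicking recall would require sustained immobility.

Exciting prefrontal cells could also alter movement or anxiety. You are activating a limited, activity-tagged population, though, and there is little reason for it to produce substantial freezing without a link to the fear memory. Finally, vehicle always comes first, so habituation could reduce exploration on day 16, or generalised fear could fade a little. After one unshocked exposure, either shift should be small.

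I would predict similar, low freezing on both days, with a paired difference near zero. Roughly 5 to 20% is plausible, depending on how much the mice generalise to the new chamber. Your histology will help show that a null result wasn't simply failed tagging. If you instead see a clear rise, a group tagged without shock and given the same drug would establish its specificity.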